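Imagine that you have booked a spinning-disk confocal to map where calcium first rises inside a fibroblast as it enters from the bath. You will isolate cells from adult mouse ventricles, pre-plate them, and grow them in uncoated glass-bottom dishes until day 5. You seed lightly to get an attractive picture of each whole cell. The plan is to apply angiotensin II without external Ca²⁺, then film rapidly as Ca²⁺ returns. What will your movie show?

It will show a weak release and then no measurable entry. At this age, mouse cardiac fibroblasts grown far apart on glass resemble myofibroblasts and respond less than crowded ones. Even to film one cell, you must grow it among neighbors, at more than about 300 per square millimeter. So confine 10,000 pre-plated cells to a 10 µL droplet, at most about 6 mm wide, on the dry glass. Allow one to two hours of humidified incubation, and only then add medium. On imaging day, zoom in on a cell in the middle of that island.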